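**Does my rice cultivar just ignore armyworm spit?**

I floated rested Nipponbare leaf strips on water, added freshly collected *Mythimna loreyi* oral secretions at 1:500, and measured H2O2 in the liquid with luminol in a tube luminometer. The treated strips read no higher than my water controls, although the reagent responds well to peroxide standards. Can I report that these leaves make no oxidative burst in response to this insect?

**Best answer:** Not yet. Even at 1:500, crude *M. loreyi* secretions suppress luminol's light and can conceal the entire burst. The interference appears to come from small molecules, so heating is unlikely to help, and further dilution weakens your elicitor too.

Spin out debris and dialyze the unheated supernatant in 3.5 kDa cut-off tubing, trying cold water overnight with several changes. Apply what stays **inside** at 1:100, allowing for swelling. Read treated and water-control strips beforehand and at one, three and five hours. Before trusting a negative, check that added peroxide raises the signal about equally in your preparation and in water.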